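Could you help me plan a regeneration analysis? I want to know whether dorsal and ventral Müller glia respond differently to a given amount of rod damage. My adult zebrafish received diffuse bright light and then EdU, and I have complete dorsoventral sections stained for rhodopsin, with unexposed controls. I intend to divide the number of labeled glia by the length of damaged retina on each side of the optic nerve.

First, move your dividing line to halfway along the retina's margin-to-margin curve. The nerve lies ventral to this point, so your split could credit a largely ventral rod lesion, and its responding glia, to dorsal retina. Dividing by damaged length cannot undo that mixing.

Set lesion borders with one cutoff, such as rhodopsin reduced by at least half against matching control positions. Measure the damaged length on each side of the midpoint, assign the glia using that same boundary, and only then compare responses within each fish.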